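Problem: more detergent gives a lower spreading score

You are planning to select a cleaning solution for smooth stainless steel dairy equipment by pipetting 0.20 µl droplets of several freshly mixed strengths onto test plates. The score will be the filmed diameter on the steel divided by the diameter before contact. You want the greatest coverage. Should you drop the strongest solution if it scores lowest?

A low score arises from either a small footprint or a large incoming droplet, and air caught during mixing or pipetting makes droplets larger. On hairy Ageratum conyzoides leaves, pipetted glyphosate scores lower with 0.75% organosilicone than with 0.25%, despite wetting some 10–30% more surface. That finding may not carry over to detergent on steel, but bubbles form before landing, so a smooth target is no reason to skip checking.

**Check.** Film roughly 20 droplets apiece of the most dilute and most concentrated cleaners from your greatest height. Look for bubbles, and compare diameters with (6V/π)^(1/3), which is 0.726 mm for a liquid volume V of 0.20 µl.

**Act.** With matching diameters and no bubbles, the score remains useful for impact behaviour. With a mismatch alone, check the camera scale and weigh the delivery. With bubbles, start by trying slower pipetting or excluding affected droplets, since bursting could flatter a foamy cleaner. Keep them if your real sprayer produces them too, and use area per liquid volume.

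**Decide.** Select the cleaner with the largest settled wetted area at the same weighed volume, height and time.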